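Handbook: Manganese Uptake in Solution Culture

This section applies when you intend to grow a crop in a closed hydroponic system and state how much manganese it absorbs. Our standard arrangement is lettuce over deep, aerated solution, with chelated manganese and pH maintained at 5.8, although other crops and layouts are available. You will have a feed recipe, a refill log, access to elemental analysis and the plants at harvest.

Base uptake on what the plants contain. In closed, aerated deep-water lettuce, about half the manganese supplied appears in neither plants nor solution, even when chelated, so depletion is about twice measured uptake. Across systems, the gap ranges from nothing to more than half, and the variation remains unexplained.

1. Follow potassium alongside manganese. It normally balances, so it exposes handling errors.
2. Analyze starting, refill and final solutions and record their volumes, because a recipe states only what was intended.
3. Calculate depletion as starting amount plus additions minus amount remaining. Include pH-control solution, since it can carry nutrients.
4. Dry a few whole plants at 80 °C to constant mass, so that water does not inflate their weights.
5. Weigh and analyze young leaves, mature leaves, roots and any other parts separately. Mature lettuce leaves can have two to six times the manganese concentration of young ones, so young leaves alone understate uptake. Include a reference material of known content to verify the analysis. Published concentrations vary too widely to substitute.
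6. Sum dry mass (g) times concentration (mg/g) over all parts. Unless the plants began as small seedlings, subtract their initial content, which predates the run. Scale to the tank.
7. Compare the totals. Agreement within about 10% makes depletion a fair estimate under those conditions. If manganese alone falls short, use the tissue value and list the remainder as unaccounted for. If both elements deviate, review volumes and drying, which affect both.
8. To search for missing manganese, first try analyzing an acidified solution sample and an acid rinse of the tank, since precipitation is one possibility.
9. Repeat whenever the crop, growth stage or system changes, because the gap can change too.

When tissue analysis is unavailable, apply no correction factor and report depletion as an upper bound on uptake.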